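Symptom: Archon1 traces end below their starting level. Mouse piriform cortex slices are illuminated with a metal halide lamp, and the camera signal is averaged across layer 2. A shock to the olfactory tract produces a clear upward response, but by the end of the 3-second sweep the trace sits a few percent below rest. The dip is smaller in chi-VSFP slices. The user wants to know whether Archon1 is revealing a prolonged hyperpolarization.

Record matching sweeps without the shock, subtract them from the stimulated sweeps, and divide by resting fluorescence. Archon1's photostability in laser-lit single cells does not predict its drift in lamp-lit tissue, where it can fade by several percent in seconds, more than chi-VSFP or ArcLightD. Evidence for that ranking is sparse, so check each field by calculating 100 × (F_start − F_end) / F_start on unfiltered, unstimulated traces. Apply your correction to an independent unstimulated sweep as well. Consider a hyperpolarization only if the corrected dip clearly exceeds the error left there.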